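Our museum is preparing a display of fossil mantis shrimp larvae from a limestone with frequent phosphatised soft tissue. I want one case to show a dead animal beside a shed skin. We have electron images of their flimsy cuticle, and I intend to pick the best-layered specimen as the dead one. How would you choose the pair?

Choose a specimen with identifiable muscle as your dead animal. Layering is a lobster criterion that can fail in thin-shelled prawns, whose moults may keep the finest laminae, so distrust it in your larvae until checked against independently identified examples.

For the skin, first confirm that similar larvae from those beds routinely preserve muscle. Then select a well-exposed body with none, verifying that its ultraviolet emission spectra match local cuticle at several spots. Selective carapace loss adds tentative support, given calm, rapid burial. If muscle is rarely preserved, label empty specimens "indeterminate".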